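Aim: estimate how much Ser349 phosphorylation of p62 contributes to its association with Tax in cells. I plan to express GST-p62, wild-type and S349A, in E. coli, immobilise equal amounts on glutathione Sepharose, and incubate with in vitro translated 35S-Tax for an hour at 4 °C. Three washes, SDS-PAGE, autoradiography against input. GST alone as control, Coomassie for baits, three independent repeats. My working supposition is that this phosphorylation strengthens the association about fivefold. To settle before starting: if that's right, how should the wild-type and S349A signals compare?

Let's draw what is actually on each bead. One carries p62 with serine at position 349, and the other carries alanine. The mutation reports on phosphorylation only if the wild-type serine has a phosphate to lose. E. coli lacks the kinases that modify this site in mammalian cells, so we are comparing two unphosphorylated proteins.

Could the translation mix supply the phosphate? Reticulocyte lysate does contain kinases and ATP, so we should size that up. If phosphorylation strengthens binding fivefold and the assay is linear, we need about a quarter of the bait modified to see even a twofold difference, and nearly all of it to see fivefold. With micrograms of immobilised bait, diluted lysate, competing phosphatases and one hour at 4 °C, that is very unlikely.

Could replacing serine with alanine alter binding by itself? It could if the hydroxyl makes a contact, but such a small substitution will probably do little, and any effect would not measure the phosphate's contribution. The GST control and Coomassie staining check background and loading, so neither would expose the missing modification.

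We should therefore expect about equal wild-type and S349A signals, a ratio near one, even if the fivefold supposition is exactly right. Both would show whatever basal binding unphosphorylated p62 has, and their similarity would be no evidence against a role in cells.

To test the idea, we should treat both baits with a kinase that modifies Ser349, such as CK1, alongside mock-treated samples. We would confirm the site with a phospho-specific antibody, estimate occupancy by mass spectrometry or a Phos-tag gel, and bind under nonsaturating conditions with phosphatase inhibitors. Phosphorylation should then strengthen wild-type binding by up to fivefold, with S349A controlling for other sites. For the contribution in cells, we would compare Tax co-immunoprecipitation with wild-type and S349A p62 expressed at matched levels in p62-deficient cells, checking that the wild-type is phosphorylated.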